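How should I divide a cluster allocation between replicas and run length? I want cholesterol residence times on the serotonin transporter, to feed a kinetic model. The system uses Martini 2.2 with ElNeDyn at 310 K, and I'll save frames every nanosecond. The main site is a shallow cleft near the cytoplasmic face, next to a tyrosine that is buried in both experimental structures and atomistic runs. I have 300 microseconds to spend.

Keep some back, because any division assumes that you are sampling the right cleft. Your setup preserves the protein's outline, yet the quantity you want is set by small movable pieces on it. If a model favours the wrong position for one of those, longer runs and more runs both converge on that error.

The elastic network links only backbone beads, leaving the tyrosine able to point into the membrane with no warning from the RMSD. That can change cholesterol binding considerably. You would then be timing departures from a site of the wrong shape, and I can't predict whether your rates would come out too fast or too slow.

Spend the first few microseconds checking the cleft's side chains against the atomistic structure. Follow the distance from each bulky residue's outer bead to a core backbone bead. If the tyrosine leaves and stays exposed, put a harmonic restraint on that distance, centred on the reference. Start with k ≈ RT/σ², where σ is the atomistic standard deviation; 0.05 nm gives about 1000 kJ/mol/nm². Restart with the ring inward, confirm that it stays there, and retain the restraint in every production run. Then use the residence times in that corrected system to choose your run length.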